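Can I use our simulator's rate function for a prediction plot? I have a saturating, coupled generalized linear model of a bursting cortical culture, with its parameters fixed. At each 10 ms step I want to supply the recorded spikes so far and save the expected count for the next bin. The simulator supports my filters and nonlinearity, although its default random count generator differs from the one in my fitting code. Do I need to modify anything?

A count distribution shapes a fitted network's dynamics when sampled spikes become the history for later bins. That is why people take care when running these culture models freely. Negative-binomial counts with mean λ and shape r have variance λ + λ²/r, and the excess over Poisson cuts bursts short. A saturating model fitted that way gives frequent, prolonged bursts under Poisson sampling, while a Poisson refit bursts very sparsely. For free runs, you would fit and simulate with negative-binomial counts and export the sampler with r.

Your history, however, comes entirely from the recording. The expected count is a deterministic function of those spikes and your fixed parameters, so no sampled spike enters it. A Poisson default has nothing to act on.

Apply the fitted filters, including adaptation, to the recorded history, add the baseline, and pass the sum through the saturating nonlinearity. Save that mean in counts per bin, then advance using the next recorded count. You can use the rate function as it stands.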